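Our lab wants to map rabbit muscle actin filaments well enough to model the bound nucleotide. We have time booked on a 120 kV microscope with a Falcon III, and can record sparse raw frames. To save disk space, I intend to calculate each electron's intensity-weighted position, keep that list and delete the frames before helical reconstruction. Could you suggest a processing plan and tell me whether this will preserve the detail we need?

Keep the frames, and count each event of five or more pixels by dividing it equally among the pixels it covers. Your detector was made for 300 kV. At 120 kV, about one event in four is that large, and collapsing it to a centroid gives up high-resolution information. Backscattered charge tugging the centroid away from the point of entry is the probable reason. Deleting the frames would make the loss permanent, because a list of positions holds no footprints.

Begin by gain-correcting and thresholding the raw frames, then treat each set of connected pixels as one event. Keep the exposure rate low enough that neighbouring electrons seldom touch.

Next, sort the events by size. Those covering four pixels or fewer go at their sub-pixel centroids, as you intended. For each of the others, add 1/N to all N pixels. A ten-pixel event therefore adds 0.1 to each, including the dimmest, and still totals one electron. Save the movies in a form that preserves these fractions.

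Then run motion correction on those movies, followed by defocus fitting, segment selection and helical refinement. If you make a quick centroid map during collection, repeat all these stages for the final one.

Plan for a modest benefit. With alignments carried over, whole maps improve by about a tenth of an ångström or less. Starting afresh can bring the total to around half an ångström for a mid-sized complex, but adds little for a large capsid, so do not budget on the larger figure for your filaments.

Labs restricted to single points can store flagged brightest pixels for large events and reweight them, but that recovers less signal-to-noise than spreading. Since you can record frames, reserve the disk space now and spread the large events.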